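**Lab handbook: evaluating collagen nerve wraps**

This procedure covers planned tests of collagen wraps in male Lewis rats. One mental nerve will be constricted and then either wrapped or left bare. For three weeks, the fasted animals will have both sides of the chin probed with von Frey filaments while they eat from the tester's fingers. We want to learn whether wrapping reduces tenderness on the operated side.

Each threshold comes from a rat interrupting its meal to withdraw from a filament. In hand-fed male Sprague–Dawley rats, this takes around 15 g or more, and constriction makes the uninjured side's threshold roughly double over three weeks while the injured side's stays level. Lewis rats are untested, so assume neither those forces nor a steady opposite side.

1. Train rats for 12 days to feed continuously, because this exposes the chin.
2. Stock 1.6, 2, 4, 8, 15, 26, 33 and 40 g filaments, because a paw set may end too soon. Extend the series if readings collect at 40 g.
3. Include shams and take three preoperative baselines per side. These references reveal which side moves.
4. Test blind every few days, stepping down from 8 g after withdrawal and up otherwise. Calculate the 50% threshold from six stimuli around it.
5. Plot each side separately, because a ratio hides a rise opposite the injury.
6. Credit the wrap with reducing hypersensitivity only when unwrapped injured sides fall relative to baseline and shams, and wrapped ones fall less.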